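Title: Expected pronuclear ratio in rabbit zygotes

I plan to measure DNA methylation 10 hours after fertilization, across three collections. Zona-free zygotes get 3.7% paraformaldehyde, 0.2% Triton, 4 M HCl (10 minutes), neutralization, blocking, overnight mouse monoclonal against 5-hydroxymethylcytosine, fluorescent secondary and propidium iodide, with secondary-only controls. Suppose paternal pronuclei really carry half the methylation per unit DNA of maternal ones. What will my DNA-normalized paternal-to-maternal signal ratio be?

A ratio of 0.5 would require a signal proportional to 5-methylcytosine. The specified antibody instead recognizes 5-hydroxymethylcytosine, which Tet enzymes make by oxidizing 5-methylcytosine. In mammalian zygotes, including rabbit, this product accumulates preferentially in the paternal pronucleus, so methylation loss and antibody signal can run in opposite directions. Secondary-only controls would not reveal the mismatch.

For a rough illustration, let both genomes start with 100 units of methylcytosine. If the paternal genome loses 50 and retains 20 as hydroxymethylcytosine, while the maternal genome carries 5–10, the stained ratio is 2–4 even though the methylation ratio is about 0.5. Limited antibody sensitivity would compress that contrast towards one, but would not turn it into a methylation measurement.

Acid denaturation also weakens propidium iodide staining, and could do so unequally between pronuclei. However, the bias would need to be severalfold to reverse such a contrast.

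The measured ratio will therefore probably exceed 1, perhaps by severalfold, and its exact value cannot be derived from the assumed methylation difference. Measuring that difference requires a validated antibody against 5-methylcytosine, ideally with a hydroxymethylcytosine antibody from another host species as a co-stain.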